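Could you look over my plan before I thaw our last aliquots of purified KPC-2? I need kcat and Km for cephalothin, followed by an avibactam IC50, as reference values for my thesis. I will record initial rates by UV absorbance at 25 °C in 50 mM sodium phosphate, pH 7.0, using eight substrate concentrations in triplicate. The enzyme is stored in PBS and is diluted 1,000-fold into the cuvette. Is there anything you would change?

Change the buffer first. Phosphate is a competitive inhibitor of KPC-2, with a Ki near 7 mM, so Km,app = Km × (1 + [phosphate]/Ki). Your 50 mM could inflate Km up to about eightfold and raise the avibactam IC50 severalfold. The curves would still be hyperbolic and kcat would look normal.

1. For 500 mL, dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at 25 °C. This gives 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Resist adding more HEPES, which also raises Km when concentrated.
2. Make substrate and inhibitor dilutions in this mixture. Total phosphate carryover should stay below about 0.5 mM, and your diluted PBS contributes only about 0.01 mM.
3. Run replicate saturation curves at 10, 30 and 100 mM buffer, holding pH fixed and matching ionic strength with NaCl. If Km climbs while kcat holds steady, the buffer is competing, and you should stay at the dilute end.

Report the buffer, its concentration and the salt beside each constant.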